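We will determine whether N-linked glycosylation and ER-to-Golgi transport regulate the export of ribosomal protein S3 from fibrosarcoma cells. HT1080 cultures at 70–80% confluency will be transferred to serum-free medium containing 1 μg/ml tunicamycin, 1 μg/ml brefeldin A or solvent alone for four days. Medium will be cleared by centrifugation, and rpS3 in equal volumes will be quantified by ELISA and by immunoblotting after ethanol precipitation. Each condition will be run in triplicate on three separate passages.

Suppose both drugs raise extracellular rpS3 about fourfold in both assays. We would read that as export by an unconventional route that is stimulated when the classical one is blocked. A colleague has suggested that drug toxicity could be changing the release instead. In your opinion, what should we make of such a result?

The colleague's concern fits these conditions. Both drugs cause severe ER stress, and at 1 μg/ml they commonly begin killing cultured cells within a day or two. Four days without serum is likely to cause extensive death. Because rpS3 is an abundant intracellular protein, even modest lysis matters: as an illustration, a rise from 3% to 12% lysed cells could produce the whole fourfold increase.

Routine clearing leaves released ribosomes in the medium, and sampling equal volumes makes no correction for death. Agreement between ELISA and immunoblot confirms that more rpS3 is present without showing how it got there, and replication would reproduce toxicity just as faithfully as export.

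The experiment should be repeated over roughly four to eight hours, with LDH release, viable counts and a second ribosomal protein measured alongside, plus a conventional secreted protein to confirm the block. Selective rpS3 release from intact cells would make the proposed route credible.

As designed, the increase most likely reflects leakage from dying cells and does not establish unconventional export.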